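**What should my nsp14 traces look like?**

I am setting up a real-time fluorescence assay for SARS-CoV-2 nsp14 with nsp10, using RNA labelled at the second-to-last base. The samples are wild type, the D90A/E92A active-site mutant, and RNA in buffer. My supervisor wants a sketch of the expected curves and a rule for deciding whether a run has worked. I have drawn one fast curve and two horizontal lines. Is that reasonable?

A rule requiring two horizontal lines could make you throw away a valid run. Expect wild type to plateau quickly and the blank to stay flat, but put a question mark on the mutant.

Labs disagree about it. With penultimate 2-aminopurine and nsp10, it may lag and then climb slowly, though support for this is limited. By FRET or gels it can look completely inactive, even at high concentration. The cause has not been tested, so you need to find out what yours does.

**Run a long pilot.** Mix about 10 µM duplex RNA with 0.01–0.1 µM nsp14, tenfold more nsp10 than nsp14, and 2 mM magnesium at 30°C. Excite 2-aminopurine at 310 nm and collect at 380 nm. Keep going well after wild type finishes. Your label needs two cuts to escape, and the resulting lag should stretch as catalysis slows.

**Take the mixture apart before blaming RNase.** This is what makes a rise interpretable. Purify the subunits separately, then test nsp10 alone, wild type alone, mutant alone, and both mixtures, keeping concentrations matched. If one component gives about as much signal as its mixture, suspect contamination. If the signal needs both proteins, that favours catalysis by the complex, although it cannot rule out wild type carried into your mutant stock.

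**Put the traces on a scale.** Conversion is (F − F_RNA)/(F_free − F_RNA), using equal concentrations of intact RNA and free reporter. Your RNA in buffer is the zero. Compare lags and then linear slopes per unit enzyme, because late readings can make a badly impaired enzyme look respectable.

**Get a second readout.** Try that same mutant stock by FRET or on a gel. Then report whether you detected activity, under which conditions, and with what detection limit. There is no standard residual percentage that you ought to reproduce.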